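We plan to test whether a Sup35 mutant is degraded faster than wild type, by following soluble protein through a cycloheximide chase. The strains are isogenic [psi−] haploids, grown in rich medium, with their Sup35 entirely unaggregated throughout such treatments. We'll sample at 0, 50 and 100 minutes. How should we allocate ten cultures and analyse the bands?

The allocation depends on whether a change in the soluble pool can be assigned to one process. Where other routes lead in or out, it can't, and cultures must be spent on separating them. In weak [PSI+] cells, aggregates keep capturing monomer after translation stops, and extra release may merely abolish the resulting fall. Interpreting that takes the wild-type decline as a baseline and an arm with Hsp104 inhibited.

Both capture and release require aggregates, however, and your cells have none. With synthesis stopped, loss of soluble Sup35 reports degradation.

Use five independent cultures per strain, all in cycloheximide alone, and process the strains side by side. Load equal culture volumes within the blot's linear range, and divide each band by its own starting value. Fit log signal against time for each culture, then compare the slopes between strains. A flat trace means no detectable degradation over that interval.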